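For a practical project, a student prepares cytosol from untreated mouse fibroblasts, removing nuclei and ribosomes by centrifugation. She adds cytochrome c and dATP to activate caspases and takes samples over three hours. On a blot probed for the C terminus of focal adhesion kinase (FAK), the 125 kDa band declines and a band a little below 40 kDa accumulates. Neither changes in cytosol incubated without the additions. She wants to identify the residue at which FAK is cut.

A C-terminal blot reveals a protein's size and epitope, but it does not reveal whether that protein was cut from a larger one or newly made.

Question 1. When would reciprocal FAK bands be poor evidence of cleavage?

They are poor evidence when the sample can express genes during treatment. In intact cells, DNA damage can induce FRNK, a roughly 40 kDa product of an internal promoter that matches FAK's C terminus. If FAK is independently lost, the blot mimics cleavage, and active caspases do not settle the matter. Before mapping sites in that setting, one treats cells that lack full-length FAK but retain the FRNK unit, to see whether the band still appears.

Question 2. Does this student need that test?

She does not. Her extract has neither nuclei nor ribosomes, so it cannot make FRNK. Any FRNK carried over from the cells would already be visible at time zero and could not increase. The accumulating band comes from existing protein, and proteolysis is the right reading.

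Question 3. How should she find the site?

She should follow the usual route. First, she repeats the reaction with QVD-OPh to confirm that the cut depends on caspases, checking the inhibition with a caspase substrate. Second, she uses the fragment's size and the antibody's epitope to shortlist aspartates, remembering that gel mobility gives only an approximate position. Third, she changes each candidate to alanine in C-terminally tagged FAK and purifies the mutant and wild-type proteins. Fourth, she adds equal amounts to activated extract and blots for the tag, so that the extract's own FAK does not obscure the result. Finally, she looks for a substitution that abolishes the fragment while wild-type protein is cut in parallel. She can confirm that position by identifying the fragment's new N terminus by mass spectrometry.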